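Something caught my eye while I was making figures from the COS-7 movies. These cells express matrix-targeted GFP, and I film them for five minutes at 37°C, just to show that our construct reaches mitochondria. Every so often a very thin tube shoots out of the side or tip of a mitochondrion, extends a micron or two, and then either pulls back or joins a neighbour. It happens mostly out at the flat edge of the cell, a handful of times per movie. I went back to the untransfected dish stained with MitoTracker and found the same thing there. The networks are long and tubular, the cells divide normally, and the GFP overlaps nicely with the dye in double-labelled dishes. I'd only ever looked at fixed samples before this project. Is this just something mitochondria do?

Yes, this is normal behaviour, usually called dynamic mitochondrial tubulation. The motor KIF5B pulls a thin tube out along a microtubule, and it either retracts or fuses with a neighbour, helping to build the peripheral network. The flat edge of a COS-7 cell is an ideal place to see it. You may also come across the term nanotunnels for related thin connections between mitochondria.

Your untransfected MitoTracker dish already shows that the construct isn't responsible, and long networks in normally dividing cells give no reason for concern. You probably never saw the tubes before because they are brief, faint and poorly preserved by fixation.

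You don't need any further controls, so carry on with the figures, using the GFP and MitoTracker overlap as your evidence of targeting. If a tube is visible in a panel or movie, the legend could simply say, "Transient tubular extensions were also seen in untransfected cells labelled with MitoTracker."

If you'd like to show one off, crop four or five consecutive frames and add timestamps, a scale bar and an arrowhead. Inverted greyscale makes faint tubes much easier to see, with the same contrast applied to every frame. Just avoid quoting their width, since they are generally thinner than a conventional light microscope can resolve.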